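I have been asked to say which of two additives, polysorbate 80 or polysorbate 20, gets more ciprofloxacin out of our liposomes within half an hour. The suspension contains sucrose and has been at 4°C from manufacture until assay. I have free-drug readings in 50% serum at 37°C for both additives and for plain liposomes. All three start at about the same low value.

Dissolved drug inside a liposome drives release, and freezing crystallizes ciprofloxacin there. With thawed samples, I would expect polysorbate 80 to clump the lipid despite sucrose, and polysorbate 20 mainly to add a burst, with the remainder escaping at about half the unfrozen rate.

This suspension has stayed at 4°C, though, so neither concern applies. The starting values also match, which makes the half-hour readings directly comparable. I will plot the curves against the plain liposomes and report whichever additive releases more, provided the gap exceeds the replicate scatter.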